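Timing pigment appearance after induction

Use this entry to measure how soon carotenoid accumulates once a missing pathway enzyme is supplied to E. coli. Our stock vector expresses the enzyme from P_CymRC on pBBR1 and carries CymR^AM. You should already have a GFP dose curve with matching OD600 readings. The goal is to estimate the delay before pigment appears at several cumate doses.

1. Restore Ser110 and Ala171 in the repressor, keeping P_CymRC and the codon-optimized gene. The stock residues increase leak and narrow the dose range, so pigment may accumulate before timing starts.
2. Retitrate beside the stock and canonical circuits on one backbone, using solvent alone and about 3 to 200 µM cumate. The revertant should be tightest, but copy number may alter that.
3. Blot uninduced cells and compare their pigment with an enzyme-free control, because undetectable enzyme can still make product.
4. If background obscures the onset, try single-copy integration and recheck before timing.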